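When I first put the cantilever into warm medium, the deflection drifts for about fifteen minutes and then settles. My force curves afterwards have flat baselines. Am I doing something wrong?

No, that is normal, and fifteen minutes is a typical settling time. Most cantilevers have a reflective metal coating that expands differently from the silicon or silicon nitride underneath, so they bend as they warm up. The holder and liquid also need time to reach a steady temperature. Drift that stops, followed by flat baselines, is what a healthy setup looks like.

I would just build the wait into your routine:

1. Immerse the cantilever in prewarmed medium, align the laser, and leave it for 15 to 20 minutes with the laser and heater on.
2. Recentre the photodiode once the deflection has settled.
3. Calibrate at that point, in the same medium and at working temperature, taking the sensitivity on bare glass and then running the thermal tune. Repeat the sensitivity measurement if you move the laser spot.

Expect a shorter spell of drift whenever you change dishes or add liquid. If the wait is eating into your time with live cells, let the cantilever settle in a spare dish of warm medium first.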